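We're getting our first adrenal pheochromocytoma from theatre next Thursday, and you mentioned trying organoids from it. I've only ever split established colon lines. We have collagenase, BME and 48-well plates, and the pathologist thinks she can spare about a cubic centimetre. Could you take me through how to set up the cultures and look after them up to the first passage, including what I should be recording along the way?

I'd plate small clusters densely and expect slow growth, as many pheochromocytomas barely expand.

1. Confirm consent and collect in cold medium. Fix and freeze pieces for comparison.
2. Trim fat and yellow cortex, mince, and digest in 1 to 2 mg/mL collagenase, ideally with DNase, for 30 to 60 minutes at 37°C.
3. Strain (100 µm), wash at 300 g for five minutes, and lyse red cells if bloody.
4. Plate roughly 20,000 cells per 20 µL dome of 75% BME. Cryopreserve spare cells.
5. Once set, add 250 µL medium. Try Advanced DMEM/F12 with B27, glutamine, antibiotics, Wnt, R-spondin, EGF, FGF2, LIF and DHEAS, plus 10 µM Y-27632 initially.
6. Feed gently twice weekly, checking removed medium, as organoids may form outside the dome from about week two.
7. Split gently 1:2 when organoids enlarge, allowing five to nine weeks. Collect the medium and floor rinses before dissolving the dome. Keep any large, dense central cluster separate, as it may be contracted cell mesh.

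Record genotype, ischaemia and digestion times, yield, viability and reagent lots. Photograph whole wells at plating and weekly, counting inside and outside organoids separately and noting fibroblast outgrowth. Save spent medium for metanephrines.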